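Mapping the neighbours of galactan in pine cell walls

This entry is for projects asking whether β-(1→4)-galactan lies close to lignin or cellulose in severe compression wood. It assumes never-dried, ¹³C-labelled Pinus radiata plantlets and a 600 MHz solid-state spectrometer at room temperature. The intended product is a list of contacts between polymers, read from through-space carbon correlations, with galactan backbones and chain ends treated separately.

Every contact depends on knowing the galactan shifts. INADEQUATE, the usual assignment experiment, distinguishes only about two of each residue's six carbons in this tissue, with either direct or cross polarisation (CP). Working from that list, you could credit galactan cross peaks to another polymer.

1. Harvest opposite wood along with the compression wood. It supplies the background that you will remove.

2. Acquire a 2D ¹³C–¹³C CP proton-driven spin diffusion (PDSD) spectrum of each, with 30 ms mixing, 1 ms ramped contact, a 2 s recycle delay, 12 kHz spinning and about 7 ms of indirect acquisition. Short mixing mainly links carbons within a residue.

3. Apply 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one. Treat both spectra identically, because mismatched settings create differences of their own.

4. Take slices from both at 78.5 and 69.5 ppm. These are the C4 shifts of 4-linked and terminal galactose, respectively.

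5. At each position, calculate compression slice − k × opposite slice. Begin with the k that equalises cellulose C4 at 89 ppm, to put the samples on a common scale.

6. Vary k, and keep only a complete galactose pattern whose positions hold, since features that depend on scaling may be artefacts. The backbone should show C1 near 105 ppm, C2, C3 and C5 at about 72–75 ppm, and C6 near 62 ppm. The differences give all the shifts of both residue types, although the lines stay broad.

7. Record positions without converting intensities into amounts. CP favours rigid material, and opposite wood has some galactan of its own and differs in other polymers.

8. Read the through-space correlations against this full list. Mark cross peaks at shifts shared with cellulose as ambiguous, and report a galactan contact only where its origin can be distinguished.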